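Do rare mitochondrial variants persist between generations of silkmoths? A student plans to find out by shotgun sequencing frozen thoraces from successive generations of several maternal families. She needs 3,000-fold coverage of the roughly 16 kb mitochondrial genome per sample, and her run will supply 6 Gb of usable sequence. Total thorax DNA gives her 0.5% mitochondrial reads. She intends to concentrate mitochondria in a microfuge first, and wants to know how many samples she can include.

**1. Can she budget for enrichment if she clears at 1,000 × g and sequences a subsequent 6,000 × g pellet?**

No. Moth thorax leaves abundant nuclear DNA in the first supernatant, and it sediments in that very pellet. Its mitochondrial share is likely to be no higher than in whole tissue, and might be severalfold lower, although evidence for actual depletion is thin. Each sample needs 3,000 × 16,000 = 48 million mitochondrial bases. At 0.5%, that requires 9.6 Gb, so even one sample would overfill the run.

**2. How should she prepare the samples?**

She should use the intermediate spin to dispose of nuclear material and recover mitochondria from its supernatant. All spins take 10 minutes at 4 °C.

First, she Dounce-homogenizes three thoraces from one family and generation in 1 mL of cold buffer containing 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl at pH 7.8, retaining an aliquot. She clears the rest at 1,000 × g. Because the best force may vary by species, she initially spins portions of the cleared liquid at 2,000, 4,000, 6,000 and 8,000 × g. She then centrifuges each supernatant at 13,000 × g.

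She extracts the intermediate pellets, final pellets and aliquot, and runs qPCR for a mitochondrial target and a single-copy nuclear target. For each, ΔCt = Ct(nuclear) − Ct(mitochondrial), and E = 2^(ΔCt of fraction − ΔCt of aliquot). The force that maximizes final-pellet E while leaving enough DNA for a library becomes her setting for every sample.

**3. How many samples will then fit?**

The predicted mitochondrial read fraction is f = Ep/(1 − p + Ep), where p = 0.005. If E were 50, f would be about 0.20. Each sample would need 48 Mb/0.20 = 240 Mb, allowing about 25 samples. However, qPCR can be optimistic, so she should measure f in a pilot library and recalculate before pooling. Otherwise, a variant missed through shallow coverage could be mistaken for one lost between generations.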